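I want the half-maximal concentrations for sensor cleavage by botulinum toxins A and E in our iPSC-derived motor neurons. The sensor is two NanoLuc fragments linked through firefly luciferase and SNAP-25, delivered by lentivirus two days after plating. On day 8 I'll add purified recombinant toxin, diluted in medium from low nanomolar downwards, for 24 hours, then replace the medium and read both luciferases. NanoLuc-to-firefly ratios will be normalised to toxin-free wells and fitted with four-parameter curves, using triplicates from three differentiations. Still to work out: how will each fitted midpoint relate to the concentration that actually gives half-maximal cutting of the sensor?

I'll follow a neuron through the assay. By day 8 it has had six days to recover from transduction and make sensor. Toxin arrives in its usual medium, binds, enters by endocytosis and releases its protease, and cut sensor accumulates over the following hours. Cutting separates the NanoLuc fragments, while firefly reports how much sensor material is present.

Could the added material dim the cell's signal without cutting anything? Even 1 nM toxin is only about 0.15 μg/mL, tiny beside the protein in typical neuronal medium, and impurities in a purified preparation should be scarcer still. These toxins block transmitter release, generally without killing neurons over a day at such doses. To move the midpoint, an artefact would have to affect the two luciferases differently by a substantial amount, at dilutions well below my top dose. That seems unlikely, especially as the medium is replaced before reading.

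Does that replacement let the cell recover? The protease is already inside, and cut sensor cannot be ligated back together. Replacing it through new synthesis takes hours, so even the shorter-lived type E effect should survive a prompt read.

I also wonder whether cutting destabilises the firefly-containing fragment. A large loss would shrink my denominator and push the midpoint upwards, but nothing here points to that, and I'll see it if raw firefly falls with dose. With firefly steady, the ratio is approximately linear in the fraction of sensor cut. Residual NanoLuc signal then changes the lower plateau without moving the midpoint.

I expect each fitted midpoint to approximate the concentration giving half-maximal sensor cutting for that toxin after 24 hours in these neurons. I need the dilutions to define both plateaus and the bottom to be fitted freely, since half-maximal means halfway to the attainable cleavage, which may be less than complete.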